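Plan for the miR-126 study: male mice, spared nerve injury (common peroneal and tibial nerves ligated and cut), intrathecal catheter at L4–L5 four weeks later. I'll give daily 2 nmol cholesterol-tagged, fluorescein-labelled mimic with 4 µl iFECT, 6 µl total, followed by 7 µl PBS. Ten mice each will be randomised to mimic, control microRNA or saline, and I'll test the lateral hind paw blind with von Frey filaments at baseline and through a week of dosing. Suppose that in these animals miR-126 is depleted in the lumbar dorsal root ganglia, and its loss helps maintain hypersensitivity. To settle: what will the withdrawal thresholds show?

Your result depends on active mimic reaching the ganglia, since failed delivery would look like a lack of effect. Lumbar intrathecal fluid bathes the roots and reaches the ganglia along their sleeves, however, and both cholesterol and iFECT promote uptake. Each 2 nmol dose is roughly 30 µg of duplex, which is generous for a mouse, and you flush the catheter and repeat it daily. Most RNA will remain outside the cytoplasm, but only a small fraction needs to load into Argonaute. Delivery would have to fail almost completely to hide the effect, which is unlikely here. Ganglion fluorescence can confirm arrival, and target repression can confirm activity.

The catheter or repeated lipid–RNA dosing could also alter sensitivity. That should be small beside the nerve injury effect, and a matched control microRNA in the same formulation accounts for it.

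Given your premise, I expect all three groups to start dosing with markedly low thresholds in the spared sural territory. Thresholds should then rise over several days in the mimic group, while the control microRNA and saline groups remain hypersensitive. Recovery will probably be partial, because miR-126 loss is only one contributor to the established hypersensitivity.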